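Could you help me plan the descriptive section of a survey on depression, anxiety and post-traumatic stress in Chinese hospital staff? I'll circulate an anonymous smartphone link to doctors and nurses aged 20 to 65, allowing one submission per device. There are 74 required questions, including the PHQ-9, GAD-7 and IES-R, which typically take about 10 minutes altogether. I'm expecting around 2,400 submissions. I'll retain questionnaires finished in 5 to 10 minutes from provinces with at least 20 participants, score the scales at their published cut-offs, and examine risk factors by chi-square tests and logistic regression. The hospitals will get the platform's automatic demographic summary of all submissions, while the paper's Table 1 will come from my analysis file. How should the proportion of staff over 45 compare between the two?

The two summaries will match only if your exclusions are unrelated to age. Completion-time filters are designed for surveys in which careless respondents occupy the extreme tails, and they work best in fairly uniform groups, such as students, with similar reading speeds and phone habits. Your respondents span 45 years, and your upper limit sits at the typical completion time.

Ten minutes allows about eight seconds per question. If that is near the median, you will discard roughly half the submissions. Older staff generally complete phone forms more slowly, so they will be excluded more often. As a rough illustration, if over-45s make up 20% of submissions and you retain 30% of them against 55% of younger staff, their share falls to 12%.

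The five-minute minimum probably removes mostly younger people, but too few to compensate. The province rule should matter little, since each excluded province costs at most 19 responses.

Expect a noticeably smaller proportion over 45 in Table 1 than in the hospitals' summary, which could also shift your prevalence estimates. I would keep the minimum, drop the ceiling or relax it to around 30 minutes, and report the ages of retained and excluded respondents.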